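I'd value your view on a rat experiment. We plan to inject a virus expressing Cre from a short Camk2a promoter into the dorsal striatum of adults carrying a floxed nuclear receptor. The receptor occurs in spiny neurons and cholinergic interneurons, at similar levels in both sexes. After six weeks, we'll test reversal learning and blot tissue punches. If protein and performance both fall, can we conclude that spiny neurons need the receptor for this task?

The step from a region to a cell type depends entirely on your promoter being selective. With an irreversible enzyme like Cre, a preference may not be enough, since weak expression can produce the same deletion as strong expression. Bulk measurements then conceal what has happened to any rare population.

Your punches will be dominated by spiny neurons and will say almost nothing about cholinergic cells, which also contribute to behavioral flexibility. You could demonstrate a striatal requirement and still blame the wrong neurons.

There is a concrete reason for suspicion. In mice, Camk2a transcripts are detectable in striatal interneurons, and the BAC Camk2a-iCre line recombines in about 80% of the cholinergic ones. For a gene largely restricted to them, positive nuclei can decline by 80–90% while the cells survive. Those numbers can't be transferred to a viral promoter in rats, so you need your own.

Run a pilot with a Cre reporter at your intended dose and interval. Stain for choline acetyltransferase (ChAT), and score the fraction of ChAT-positive cells that are labeled within the injected zone. In floxed rats, compare receptor staining in those cells, and their density, against control-virus animals. If they lose the receptor, withhold the spiny-neuron claim until a more selective deletion or local rescue separates the two populations.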